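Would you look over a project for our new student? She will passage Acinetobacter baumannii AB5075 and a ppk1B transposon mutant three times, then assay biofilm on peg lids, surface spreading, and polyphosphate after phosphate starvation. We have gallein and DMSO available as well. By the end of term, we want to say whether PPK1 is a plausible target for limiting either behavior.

Order the ppk1A mutant now, and have her assay it even if its polyphosphate looks normal. In passaged AB5075, that mutant has reduced biofilm and motility without a clear fall in starvation polyphosphate. The ppk1B mutant loses polyphosphate but keeps both behaviors, so alone it invites a false rejection. Not every lab sees the same thing, and she should check your stocks both fresh and passaged.

Pair each mutant with a parent of the same phase and passage history. Translucent cells in no-salt LB are workable for biofilm, as are opaque cells on 0.3% agarose for spreading. Include blanks and growth measurements, and measure polyphosphate under assay conditions as well as starvation.

Compare 100 micromolar gallein with DMSO in all three strains. Gallein also inhibits PPK2, so it cannot settle the target. PPK1A likely controls both behaviors, but she should try complementation before saying so, as neighboring genes or a background change could be involved.

Keep PPK1 if either mutant loses a behavior while growing normally. Otherwise, test a double mutant before dropping it.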